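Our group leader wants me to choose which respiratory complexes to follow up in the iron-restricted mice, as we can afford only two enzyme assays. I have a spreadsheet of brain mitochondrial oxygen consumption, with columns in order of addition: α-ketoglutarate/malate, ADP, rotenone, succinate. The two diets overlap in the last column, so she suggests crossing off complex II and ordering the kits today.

That first column catches my eye: α-ketoglutarate went in, with no glutamate. Rotenone does not cancel its influence. It can suppress succinate respiration enough to conceal a deficit of roughly a fifth, probably through oxaloacetate inhibiting complex II, so I cannot cross that complex off yet.

Before ordering, I will rerun both diets with 10 mM glutamate and 2 mM malate, then 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate. The evidence is slim, so I will run the old mixture alongside. The glutamate plateaus will guide our purchase, even if they also overlap.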